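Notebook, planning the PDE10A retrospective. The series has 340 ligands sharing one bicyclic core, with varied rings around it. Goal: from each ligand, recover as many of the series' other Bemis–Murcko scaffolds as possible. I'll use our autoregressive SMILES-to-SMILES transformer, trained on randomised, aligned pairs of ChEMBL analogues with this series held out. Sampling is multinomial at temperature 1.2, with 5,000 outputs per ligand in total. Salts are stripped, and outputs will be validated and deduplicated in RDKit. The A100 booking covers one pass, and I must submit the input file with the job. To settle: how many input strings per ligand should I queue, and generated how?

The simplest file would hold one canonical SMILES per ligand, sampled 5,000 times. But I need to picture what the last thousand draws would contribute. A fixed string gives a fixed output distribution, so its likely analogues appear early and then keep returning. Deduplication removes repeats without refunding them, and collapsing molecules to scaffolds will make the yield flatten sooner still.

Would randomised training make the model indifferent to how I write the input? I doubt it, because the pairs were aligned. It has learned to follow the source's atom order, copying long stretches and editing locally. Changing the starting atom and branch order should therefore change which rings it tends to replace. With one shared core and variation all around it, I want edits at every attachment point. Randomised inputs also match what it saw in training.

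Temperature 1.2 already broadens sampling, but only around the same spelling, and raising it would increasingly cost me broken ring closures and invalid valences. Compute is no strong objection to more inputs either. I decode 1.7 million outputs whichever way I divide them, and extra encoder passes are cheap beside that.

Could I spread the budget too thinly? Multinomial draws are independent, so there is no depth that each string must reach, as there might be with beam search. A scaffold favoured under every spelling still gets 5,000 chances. Are my targets likely to be favoured under every spelling, though? They all keep the bicycle, so it matters where in the string the edits fall. Alignment often gives source and target the same beginning, which should teach the decoder to copy early atoms and depart later. If I begin in an outer ring, as canonical and random strings often do, I risk preserving that ring and losing the core. Beginning with the core puts the rings I want varied where changes are likelier.

Reasoning takes me only as far as that expectation. It is by experiment that core-first input has been found to raise recall over canonical input, sometimes severalfold. The support is thin, and doesn't establish the margin over a random mixture.

I'll give each ligand one core-first string and its full 5,000 draws. I'll renumber atoms repeatedly in RDKit, write non-canonical SMILES and select by output order for a string that opens with the core, taking the earliest completion where branches interrupt it. A short CPU trial against randomly rooted strings should reveal whether the core survives more often while the outer rings still vary.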